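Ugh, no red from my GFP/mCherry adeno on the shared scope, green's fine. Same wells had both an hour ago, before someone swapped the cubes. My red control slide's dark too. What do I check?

The red cube is probably missing, in a different slot or not fully seated. With your control slide dark too, the fault is in the scope.

Put that slide on, select red and look at the stage from the side for green or yellow excitation light. If it's absent or the wrong colour, try the other turret positions, since the software labels may no longer match. Then close the shutter, check the cube's markings and reseat it. You want roughly 560 nm excitation and 630 nm emission. Texas Red suits mCherry and TRITC will do, but Cy5 won't.

If the excitation looks right, try the eyepieces. Red there points to the channel's camera settings or emission wheel. Otherwise, ask whoever swapped cubes for the original, or borrow another scope today.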